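A frameshift in the integrase of the yeast retrotransposon Tf1 looks like a tidy way to block only its insertion into DNA. However, the protein also assists recombination without doing any chemistry, and the frameshift removes that too. A stable but inactive integrase gives the fairer baseline.

The L95D mutation in Rev, an equine viral protein that carries RNA out of the nucleus, is similarly untidy. Chosen to prevent copies from joining together, it also misplaces the protein in the cell, so joining appears more essential than it is. Both standard tools disable two activities that reside in one molecule. We ask users of our assay service to keep them in mind.

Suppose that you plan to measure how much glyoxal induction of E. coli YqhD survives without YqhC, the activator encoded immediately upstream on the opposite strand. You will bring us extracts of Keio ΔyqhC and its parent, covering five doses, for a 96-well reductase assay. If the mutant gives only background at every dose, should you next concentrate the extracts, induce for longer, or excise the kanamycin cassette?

All three options trust a standard mutant to carry a single defect, when a second would deepen the apparent effect of the first. Activation is what you mean to remove, like insertion or self-association above. What also goes in this strain is the start of yqhD. The flat line would suggest that nothing survives without YqhC, although there is no intact enzyme gene to induce.

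None of those options will help. Rev can be partly redirected with an added localisation signal, but your missing DNA calls for a fresh strain. Establish the old deletion's limits from its construction primers, or send us both junctions for sequencing. Then delete within yqhC in the parent, retaining the intergenic region. If the control sites are uncertain, make one version starting just after the currently annotated start codon and another farther in. Verify both, and bring them with the parent and a yqhD knockout. Agreement between the two would support a real regulatory effect.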